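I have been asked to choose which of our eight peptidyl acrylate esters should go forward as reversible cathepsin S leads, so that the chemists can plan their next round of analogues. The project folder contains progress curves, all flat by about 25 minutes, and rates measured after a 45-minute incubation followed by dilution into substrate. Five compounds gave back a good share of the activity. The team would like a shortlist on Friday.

My shortlist depends on those five really being reversible, and I can't tell that yet. These esters are mild Michael acceptors. They could hold the enzyme in a tight, dissociable complex within minutes and then take hours to form the permanent bond. Both states are inactive, so the flat curves don't tell me that 45 minutes was enough. For now I'll mark all five as undetermined.

What I need most is a long preincubation beside a short one. I'll mix 100 nM enzyme with 500 nM compound and sample at 1 and 12 hours, after checking that enzyme and compounds last that long. Each time gets its own equally aged vehicle control, or I would count ordinary enzyme decay as inactivation. I'll also carry known reversible and irreversible inhibitors through both times.

I'll dilute 100-fold into substrate at about five times Km and fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product, t is time since dilution, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. Recovery, R, is vₛ divided by the matching control rate.

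Only compounds with substantial, stable R make my list, labelled reversible over 12 hours. If R sinks towards zero, I'll provisionally call the compound a slow irreversible inactivator. Negligible R at both times means irreversible on that timescale. Twelve hours is only a starting guess, so if R is still dropping I'll add times, using the slope of ln R against preincubation time and assuming first-order loss.

A tight reversible binder could also recover poorly. Before discarding anything, I'll look for upward curvature and request native mass spectrometry after removing free compound, to see whether an adduct survives high collision energy. Friday's table will give the preincubation times and apply to cathepsin S only.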